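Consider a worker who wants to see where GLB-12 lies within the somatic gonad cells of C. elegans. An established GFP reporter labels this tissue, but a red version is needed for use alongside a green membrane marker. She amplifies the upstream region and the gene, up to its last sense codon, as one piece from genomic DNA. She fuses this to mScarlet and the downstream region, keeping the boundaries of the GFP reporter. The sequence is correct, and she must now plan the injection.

This construct can be injected in the ordinary way. Mix it with a co-injection marker and carrier DNA, establish several transmitting lines, and image at least ten animals from them. Compare the somatic gonad signal with that of the GFP reporter. Because arrays are mosaic, judge localization only in cells that clearly express the fusion.

More is needed when a cDNA or foreign coding sequence replaces the body of the gene. The glb-12 flanks drive somatic gonad expression only in the presence of the native introns, and synthetic introns cannot take their place. Such a construct can yield marker-positive lines with dark gonads. The remedy, which needs no recloning, is to co-inject the native introns as short PCR products at 2–6 ng/µL each.

Here, however, the gene was copied in one piece from genomic DNA, so every native intron is already in its normal position. Adding mScarlet removed none of them. Separate fragments would supply nothing new, and the worker should proceed with the construct as built.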